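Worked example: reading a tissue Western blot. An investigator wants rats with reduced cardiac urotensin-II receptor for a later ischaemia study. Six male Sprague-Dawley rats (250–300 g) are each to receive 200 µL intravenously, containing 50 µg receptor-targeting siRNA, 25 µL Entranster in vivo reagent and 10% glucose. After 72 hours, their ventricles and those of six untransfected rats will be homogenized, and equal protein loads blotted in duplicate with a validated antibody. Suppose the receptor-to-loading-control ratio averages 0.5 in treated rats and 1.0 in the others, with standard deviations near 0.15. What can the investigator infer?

The rat is the experimental unit, so duplicate lanes are averaged to give six values per group. The difference of 0.5 has a standard error of about 0.09 and a 95% confidence interval of roughly 0.3 to 0.7, well beyond the scatter between animals.

The controls received no injection, so could the delivery mixture have lowered the receptor by itself? It would have to halve this protein relative to the loading control three days later. About 20 mg of glucose in 200 µL is cleared quickly, and any inflammation from the RNA complexes would be more likely to raise this receptor than lower it. Targeted silencing is the likeliest explanation, and 72 hours is a reasonable interval for protein to decline. A non-targeting siRNA group belongs in the ischaemia study, where outcomes will be attributed to the receptor, but its absence does not undo this measurement.

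The investigator can infer that the treatment reduces ventricular urotensin-II receptor protein by about half at 72 hours, providing the partial knockdown wanted.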